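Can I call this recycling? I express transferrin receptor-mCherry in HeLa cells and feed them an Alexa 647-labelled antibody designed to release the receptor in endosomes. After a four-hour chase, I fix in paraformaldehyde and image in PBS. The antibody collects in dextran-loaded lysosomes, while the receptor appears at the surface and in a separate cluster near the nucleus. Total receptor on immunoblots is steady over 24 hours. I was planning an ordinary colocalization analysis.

**Best answer:** Your planned analysis is suitable, and recycling is a reasonable reading.

The time to distrust a lysosome containing ligand but no visible receptor is when the tag is acid-sensitive. EGFP loses over nine-tenths of its fluorescence at lysosomal pH, and it may stay dark even after fixation. With that tag, you would permeabilize at neutral pH before interpreting its absence.

Your receptor carries mCherry, however, which tolerates acid and is readily seen in lysosomes. A detergent treatment to recover its signal should make little difference.

Go ahead and outline lysosomes using the dextran channel. Subtract background, using untransfected cells to judge autofluorescence, and measure the fraction of each label inside those outlines. Keep the acquisition settings constant, and compare with cells that received no antibody.

If the measurements match your impression, report that the antibody reached lysosomes while receptor-mCherry was not detected there in fixed, unpermeabilized cells. Together with the receptor's distribution, that supports separation and is consistent with recycling. The steady immunoblot agrees, although it could not exclude some lysosomal delivery by itself.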